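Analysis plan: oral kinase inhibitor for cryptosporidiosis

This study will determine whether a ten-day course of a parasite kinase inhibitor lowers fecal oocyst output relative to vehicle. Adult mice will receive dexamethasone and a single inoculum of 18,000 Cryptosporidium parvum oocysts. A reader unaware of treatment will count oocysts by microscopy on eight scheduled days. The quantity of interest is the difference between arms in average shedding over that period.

Housing. Mice will live in groups of four throughout, in both arms. Individual caging would simplify the statistics, but it can leave almost half of controls without detectable shedding and lower output severalfold or far more. An effective inhibitor could then be missed because there was too little infection to suppress.

Allocation. The cage will be the unit of randomization. Animals will come from a single shipment or be blocked by shipment to allow for differences in microbiota.

Collection. Every mouse will be marked and sampled on all scheduled days, because infection can vary widely within a cage. It will spend approximately ten minutes in a clean beaker and then rejoin its group.

Sample size. We provisionally assume that 90–95% of controls will shed. Evidence for the magnitude of the housing effect is limited, so a pilot in cages of four will supply the final shedding and variance estimates. The number required under independence will be multiplied by 1 + (m − 1)ρ, with m = 4 mice per cage and within-cage correlations ρ of 0.1, 0.25 and 0.5. Any shortfall in power will be met with additional cages. Should single housing become unavoidable, we will recalculate at 55–60% shedding and examine a scenario with 40% shedding and much lower counts.

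Primary analysis. Counts will be averaged over time for each mouse, with nonshedders retained. The outcome, log(mean + 1), will be modeled with treatment as a fixed effect and cage as a random effect.

Validity checks. The frequency and intensity of control shedding will be compared with planning values before efficacy is interpreted. If controls fall well short, a null result will be considered inconclusive. Quantitative PCR will be used to verify a subset of samples, including microscopy negatives.

Reporting. We will describe the housing and list every death or separation that altered the size of a group.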